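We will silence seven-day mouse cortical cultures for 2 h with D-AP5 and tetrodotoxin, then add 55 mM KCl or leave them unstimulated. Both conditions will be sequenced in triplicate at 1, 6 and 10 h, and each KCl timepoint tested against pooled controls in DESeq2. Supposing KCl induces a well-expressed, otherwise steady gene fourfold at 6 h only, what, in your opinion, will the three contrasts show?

The 6 h contrast should show clear induction, with a log2 fold change near 2, while the 1 h and 10 h contrasts should be near zero and nonsignificant.

Pooling controls could mislead if expression drifted with time in culture or prolonged silencing, because that drift would be attributed to KCl. This gene is otherwise steady, so all nine controls estimate the same baseline, and pooling simply improves precision. Each KCl timepoint is tested separately, so the peak is not diluted by its neighbours. With good counts and ordinary variation between cultures, three stimulated replicates are ample to detect a fourfold rise, and the analysis should recover the transient response faithfully.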